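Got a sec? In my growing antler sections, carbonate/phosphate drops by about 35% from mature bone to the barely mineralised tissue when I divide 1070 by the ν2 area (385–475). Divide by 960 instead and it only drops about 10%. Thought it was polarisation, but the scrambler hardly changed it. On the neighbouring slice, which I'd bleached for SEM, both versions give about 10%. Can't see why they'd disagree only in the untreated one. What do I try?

Try subtracting an organic matrix spectrum before you integrate. Your 385 to 475 window takes in a matrix shoulder near 393 cm⁻¹ (about 380 to 410) and weaker collagen signal under the band itself, so your ν2 area is probably phosphate plus matrix. In barely mineralised tissue the matrix share grows, inflating the denominator and exaggerating the drop. The much stronger 960 band is hardly affected, and bleach removes the collagen, which explains why that slice agrees both ways. The 10% is the more believable figure.

You can check with the data you have. The shoulder should stand out in young tissue and be missing after bleaching. Plot ν2/960 against amide III/960 for the untreated section. Matrix overlap should give a rising line, with an intercept near the bleached slice's ν2/960. To explain the whole gap, ν2/960 needs to be about 40% higher in the young tissue than in mature bone, and that excess should vanish after subtraction.

For the reference, average spectra from nearby unmineralised tissue with no 960 peak. Failing that, demineralise a spare section in 10% EDTA at pH 7.4 until 960 disappears, rinse well and measure with the same settings and hydration. Match the tissue type if you can, because growing antler contains cartilage as well as osteoid. Scale the reference on amide III, subtract it across the whole spectrum and recalculate both ratios. Matrix also contributes near 1070, so even the 10% may shift a little.

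Without a reference, fit 375 to 500 with one organic Gaussian held at 388 to 397 and four phosphate ones starting near 420, 430, 450 and 460, with limited widths. Sum only those four, bearing in mind that some matrix signal remains beneath them.

If the ratios still disagree, look at the baseline under ν2, since bleaching also removes fluorescence and a curved background can add area to a weak band. Anchor near 370 to 378 and 495 to 505, because anchoring on the shoulder subtracts real phosphate. Overlay the baselines on averaged young and mature spectra, then move the endpoints outwards by 5 to 10 cm⁻¹ to see how much the result depends on them. If the sections are embedded, check a resin-only spectrum too.

Should ν2 prove too weak to rescue, report matrix-corrected 1070/960 with the scrambler in. Use the bleached slice as supporting evidence only, because bleach can itself alter carbonate content.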